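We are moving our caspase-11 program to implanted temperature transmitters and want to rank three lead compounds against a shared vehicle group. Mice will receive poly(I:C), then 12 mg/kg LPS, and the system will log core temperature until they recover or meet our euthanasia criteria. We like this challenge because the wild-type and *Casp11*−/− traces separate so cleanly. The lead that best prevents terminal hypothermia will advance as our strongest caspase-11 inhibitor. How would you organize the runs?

Reset the challenge before ranking anything. Transmitters record the same shock as a survival experiment, and at moderate LPS doses that shock can need both TLR4 and caspase-11 despite poly(I:C) priming. Your winner could simply be the best TLR4 blocker.

1. Give 10 mg/kg poly(I:C) intraperitoneally, followed seven hours later by ultrapure *E. coli* O111:B4 LPS by the same route. Dilute in PBS, since the insulin in Opti-MEM produces a hypoglycemic shock that depends on TLR4 and complement.

2. Titrate around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. That figure reflects one colony, so check it with your animals and LPS lot. Adopt the lowest dose at which *Tlr4*−/− mice consistently meet euthanasia criteria, provided *Casp11*−/− mice still do better. This choice matters most, so keep it even though the traces will separate less cleanly. If no dose satisfies both requirements, this endpoint cannot single out caspase-11.

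3. Keep recording past 48 hours. Wild types generally fail within a day, but mice without TLR4 may take two, and an overnight trace would make them look protected.

4. Size the groups for a small effect. Only about one in four caspase-11 knockouts may recover, and a selective lead should at best equal those run alongside it. Distinguishing 25% survival from none with 80% power requires roughly 25–30 mice per arm, before allowing for three comparisons. Use pilot endpoint times to plan log-rank tests, with the temperature curves as supporting evidence.

5. Run the leads against vehicle in both wild-type and *Tlr4*−/− mice, including an inactive analog if you have one. TLR4 still accelerates decline at this dose, so advance a lead only if its benefit persists without that receptor. Confirm the target with binding or enzyme assays, because blocking gasdermin D could produce similar traces.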